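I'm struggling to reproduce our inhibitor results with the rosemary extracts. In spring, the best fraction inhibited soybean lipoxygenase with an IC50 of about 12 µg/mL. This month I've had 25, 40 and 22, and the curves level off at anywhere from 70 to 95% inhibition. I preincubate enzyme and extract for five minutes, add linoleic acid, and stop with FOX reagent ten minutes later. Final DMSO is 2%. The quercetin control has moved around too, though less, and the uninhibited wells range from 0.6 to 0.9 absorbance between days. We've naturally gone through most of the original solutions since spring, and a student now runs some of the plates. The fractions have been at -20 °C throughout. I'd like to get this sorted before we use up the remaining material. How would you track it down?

My best bet is a change in the enzyme or linoleic acid, since quercetin and the uninhibited wells have both moved. Partly oxidised substrate raises the blank and supplies hydroperoxide that activates the enzyme, weakening reducing inhibitors like rosemary phenolics. Extra enzyme can exhaust the substrate or saturate FOX, also raising the IC50. Make single-use aliquots from fresh linoleic acid, check the buffer pH, and set the enzyme by activity each day, within the linear range. Measure that activity against peroxide standards in the day's buffer, since a change in buffer or pH can alter the FOX colour itself, though that alone wouldn't shift an IC50.

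Next I'd suspect the blanks and handling. Uncorrected background makes inhibition level off early, and rosemary phenolics can interfere with the iron chemistry in FOX. Run blanks without enzyme at each extract concentration, and spike peroxide into the highest one to check recovery. Look for cloudiness there too. Refit the spring and recent data identically, because a floating plateau can shift the IC50 by itself.

The fraction may also have deteriorated, which would explain why it moved more than quercetin. Carnosic acid oxidises in solution even when stored cold, especially with repeated thawing. Dry material is much safer.

To separate these, start without any extract. Compare your current substrate with a newly opened ampoule at 234 nm, where a higher reading means oxidation. Then run one plate crossing current and fresh enzyme with current and fresh substrate, including a quercetin curve for each and uninhibited reactions stopped at 2, 5 and 10 minutes. Have the student and yourself run the best combination side by side, matching timing and temperature.

Once quercetin is steady near its spring value on two or three days, test the fraction at 4, 12 and 36 µg/mL, alongside a fresh solution from dry material if you have any. If only the old solution is weak, replace it. If both are, compare the HPLC profile with any spring trace, and store the remainder dry under nitrogen at -80 °C. If FOX remains erratic, switch to initial rates at 234 nm, blanking for the extract.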